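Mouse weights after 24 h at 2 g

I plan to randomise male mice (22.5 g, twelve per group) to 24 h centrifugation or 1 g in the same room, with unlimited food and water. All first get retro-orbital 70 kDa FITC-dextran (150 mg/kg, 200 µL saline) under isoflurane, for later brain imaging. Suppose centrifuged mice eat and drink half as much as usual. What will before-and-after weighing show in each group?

I'll follow the mass, starting with the injection. The saline adds 0.2 g, just under 1% of body weight, and the dextran adds about 3.4 mg. Could the dextran hold enough water to hide a loss? Even at roughly 20 to 30 mL per gram, it would retain only about 0.1 g. Most of the saline should leave as urine, while dextran remaining in plasma or liver weighs too little to register. Both groups get the same load anyway.

Next comes intake. A mouse this size normally takes roughly 3 to 4 g of food and 4 to 5 mL of water daily, balanced by urine, faeces, evaporation and exhaled carbon. Halving that removes about 4 g of input, but I wouldn't expect all of it to appear as weight loss, because the kidneys conserve water and faecal output falls. Breathing and evaporation continue, however. The gut empties partly, glycogen is used and releases its associated water, and fat leaves as carbon dioxide and water. To cancel those losses, the mice would need to retain a gram or more of extra fluid or faeces, which is unlikely on half rations.

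Finally, I reach the balance. The mice are weighed at 1 g, so centrifugation leaves no direct effect on the reading. They could, however, regain several tenths of a gram by eating and drinking after the rotor stops. I'd weigh them promptly, at the same clock time as a baseline taken before injection.

I expect the centrifuged mice to lose roughly 1 to 1.5 g, around 4 to 7%, finishing near 21 to 21.5 g. Controls should stay within a few tenths of a gram of 22.5 g, perhaps dipping slightly after anaesthesia. The difference should be clear, and will largely reflect gut contents, water and fuel reserves lost through reduced intake.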